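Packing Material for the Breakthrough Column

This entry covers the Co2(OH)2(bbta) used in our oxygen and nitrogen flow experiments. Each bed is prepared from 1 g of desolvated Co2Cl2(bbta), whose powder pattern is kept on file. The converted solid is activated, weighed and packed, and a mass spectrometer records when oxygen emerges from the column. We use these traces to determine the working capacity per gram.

Breakthrough time reflects how much adsorbent the bed contains, so nonporous material brings oxygen through early. Exchange with KOH can introduce such material as Co(OH)2.

1. Leave the batch in 1 L of 1 M aqueous ammonia for 24 hours at room temperature. Dilute hydroxide probably spares the bonds between cobalt and linker.
2. Filter and perform two more identical soaks, because fresh liquid removes released chloride.
3. Wash thoroughly with water before activation to clear remaining base.
4. Test for Co(OH)2 by diffraction and analyze for chlorine before packing, since results are inconsistent from one laboratory to another.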